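A formulator would naturally assume that a drug suspension with a steady average particle size is stable. Yet large needles can be growing in it, probably fed by dissolving fine particles. Light scattering describes the prevailing small particles, so it takes microscopy to find the needles. My note from this reading is that one number can conceal a second population.

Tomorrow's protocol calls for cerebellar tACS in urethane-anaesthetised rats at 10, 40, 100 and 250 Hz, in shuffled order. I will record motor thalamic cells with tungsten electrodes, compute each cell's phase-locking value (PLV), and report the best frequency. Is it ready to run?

I too am trusting a summary of a distribution, and summaries understate changes that the parts don't share. PLV is my average size, and the phase histogram is my microscope. But needles are merely overlooked, whereas opposed groups of spikes cancel, so I could report a trough where entrainment is best.

Cerebellar tACS often locks thalamic spikes to two phases half a cycle apart, particularly around the most effective frequencies, roughly 80–125 Hz. The analysis therefore needs amending. I'll plot every cell's histogram at all four frequencies and compute PLV twice, on the original phases and on doubled phases, which superimposes the peaks. The larger value will decide whether a cell responds, and I'll show both tuning curves.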